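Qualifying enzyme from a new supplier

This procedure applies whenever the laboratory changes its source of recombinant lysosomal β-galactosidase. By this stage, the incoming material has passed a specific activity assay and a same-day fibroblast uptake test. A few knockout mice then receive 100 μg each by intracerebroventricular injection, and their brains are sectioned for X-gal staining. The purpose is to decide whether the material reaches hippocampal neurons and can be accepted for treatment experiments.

Allow at least 48 hours between injection and collection, and never reject material because neurons are unstained before then.

1. Schedule the main group for 48 hours. Good enzyme gives largely perivascular staining during the first day and becomes visible in hippocampal neurons at around two days. The fibroblast test, rapid cerebrospinal fluid turnover and early detection in bulk brain all suggest a shorter wait, but none measures accumulation in neurons.

2. Assign any additional mice to 72 to 96 hours. This is a precaution against slower arrival. The 48-hour figure has limited, qualitative support, and the peak and duration of staining are unknown, so the later animals also check the schedule in our hands.

3. Record the expected retention as 2^(−t/H), with t the time since uptake and H the intracellular half-life. The fibroblast value of about nine days gives 0.86 at two days and 0.73 at four. The neuronal value may differ, but fear of decay is a poor reason to shorten the interval.

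4. Include wild-type and untreated knockout sections in every staining run. The former define the neuronal pattern, and the latter define background.

5. Enter separate scores for vessels and for neuronal layers, including CA3. A combined score could pass material on vascular staining alone.

6. Mark vessel-only staining as "repeat with later collection." The enzyme may still be on its way, so raising the dose or complaining to the supplier would be premature.

7. Blot spare brain beside the injected stock. A main band about 20 kDa below the precursor indicates lysosomal processing. This is supporting evidence only, because homogenization mixes all cell types.

Before adapting this procedure to another enzyme, species or route, run a pilot covering several days, since the delay may change.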